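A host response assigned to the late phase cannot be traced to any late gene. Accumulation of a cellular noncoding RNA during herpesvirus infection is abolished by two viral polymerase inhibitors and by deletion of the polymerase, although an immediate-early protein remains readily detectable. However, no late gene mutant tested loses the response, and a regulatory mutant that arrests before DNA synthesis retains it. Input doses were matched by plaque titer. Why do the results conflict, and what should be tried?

The likeliest explanation is that the response needs abundant viral expression and can occur without replication. Both inhibitors and the deletion share a confound: fewer templates yield less viral RNA overall. The regulatory mutant may arrest earlier yet make more RNA, as ICP4-deficient HSV-1 can by overproducing immediate-early transcripts. A detectable immediate-early protein shows only that infection began.

The possibilities, in order, are these:

1. Total viral expression, or one product, falls too low. Sequence all conditions, adding spike-ins to equal total RNA before ribosomal depletion and checking that rRNA stays steady. Compare viral reads per million spike-in reads, since differing host shutoff distorts library size normalization. Quantify early proteins too, and raise the polymerase mutant dose three- to tenfold. Rescue would show that replication is dispensable.
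2. The regulatory mutant delivers more particles. Plaque titers, especially on complementing cells, can hide large differences, so rematch stocks by nuclease-resistant genomes and check cell-associated genomes at two hours. Include UV-inactivated virus to test virion components.
3. The regulatory mutant leaks or contains revertants. Measure viral DNA over time and plate the stock on noncomplementing cells.

The quickest discriminator is the regulatory mutant with and without a polymerase inhibitor, beside wild type at matched genome input. Retained induction in the drug argues against a strict need for replication, loss on dose matching points to input, and drug sensitivity suggests leakiness.

If replication proves dispensable, list transcripts higher in every inducing infection than in the polymerase mutant. Express them singly and in pools, and test deletions against parental and repaired viruses, since nonsense mutants retain the RNA. If none is needed and induction tracks total viral RNA, amount becomes the working hypothesis, though redundant products or a mutant-specific route remain possible. Prioritize redundant late genes or replication itself if the regulatory mutant proves leaky.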